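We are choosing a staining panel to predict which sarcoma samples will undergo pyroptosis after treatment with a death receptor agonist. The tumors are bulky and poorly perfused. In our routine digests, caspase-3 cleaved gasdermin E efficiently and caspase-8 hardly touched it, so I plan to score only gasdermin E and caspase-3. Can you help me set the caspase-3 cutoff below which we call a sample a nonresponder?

Choosing markers from routine digests assumes that neutral buffer represents your tumors, but poorly perfused cells may acidify. At pH 6.5, caspase-8 becomes substantially better at cutting gasdermin E at Asp270, caspase-3's own site, so your cutoff could exclude responders.

First repeat the digests at pH 7.4, 7.0 and 6.5 with enzyme-free controls. Then measure intracellular pH in treated tumor models and deplete each caspase separately, since the apparent bypass of caspase-3 remains tentative. If cleavage needs caspase-8 but survives caspase-3 loss, add caspase-8 to the panel before setting thresholds.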